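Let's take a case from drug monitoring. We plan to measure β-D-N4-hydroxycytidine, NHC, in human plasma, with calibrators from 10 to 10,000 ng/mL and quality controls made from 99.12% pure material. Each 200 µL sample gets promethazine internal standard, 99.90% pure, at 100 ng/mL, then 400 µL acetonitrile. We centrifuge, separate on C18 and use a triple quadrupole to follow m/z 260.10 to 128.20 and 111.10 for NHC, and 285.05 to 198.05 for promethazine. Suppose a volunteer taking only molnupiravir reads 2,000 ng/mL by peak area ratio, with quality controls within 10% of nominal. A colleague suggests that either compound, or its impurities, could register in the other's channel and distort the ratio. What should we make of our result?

We start by asking what it takes to register in the wrong channel. A molecule must pass the precursor mass filter, yield the selected fragment and elute within the peak that we integrate. Our precursors are about 25 mass units apart, while each quadrupole passes a window roughly one unit wide. Natural isotopes add only a few units, and the monitored fragments differ too. Moreover, NHC is a very polar nucleoside that leaves C18 early, whereas promethazine is lipophilic and ordinarily retained much longer. Neither compound has a credible way to pass for the other.

Next we put a size on the impurities. Promethazine at 100 ng/mL and 99.90% purity brings about 0.1 ng/mL of other material. Even if all of it behaved exactly like NHC, it would amount to roughly 1% of our lowest calibrator and 0.005% of the volunteer's reading.

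In the other direction, our NHC material contains 0.88% impurities, or about 18 ng/mL in a 2,000 ng/mL standard and about 90 ng/mL in the top calibrator. Those amounts could matter beside 100 ng/mL of internal standard, but only if a substantial share mimicked promethazine in precursor mass, fragment and retention time. The likely impurities are related nucleosides, water and salts, which would not elute with promethazine and give its phenothiazine fragment at m/z 198. The volunteer's sample contains none of that reference material anyway, and someone taking only molnupiravir contributes no promethazine of their own. Our quality controls, within 10% of nominal, also meet the usual 15% acceptance limit.

Cross-channel interference is therefore too small or too implausible to affect this measurement. We report the plasma NHC concentration as 2,000 ng/mL, with the assay's ordinary uncertainty.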